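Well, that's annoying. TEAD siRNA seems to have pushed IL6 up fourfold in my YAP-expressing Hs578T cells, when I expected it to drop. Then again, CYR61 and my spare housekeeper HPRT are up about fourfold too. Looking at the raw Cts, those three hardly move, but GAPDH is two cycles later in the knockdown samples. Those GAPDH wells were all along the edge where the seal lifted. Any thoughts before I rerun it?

The rise is almost certainly a GAPDH artefact from the lifted seal. Two cycles is fourfold, which explains why everything went up together. Normalise to HPRT and IL6 should be roughly flat.

Rerun the same cDNA in interior wells with a firmly pressed seal and both housekeepers. Add TEAD primers and ANKRD1, because CYR61 should have fallen too, so the knockdown may not have worked.

If TEAD mRNA is barely down, repeat the transfection with fresh siRNA and harvest at 48 to 72 hours. If it is down but CYR61 and ANKRD1 aren't, check that your siRNA covers TEAD1 to TEAD4, and blot with a pan-TEAD antibody. Flat IL6 only suggests TEAD independence once those targets drop. If IL6 holds or rises then, try SRF siRNA, since YAP may induce IL6 through SRF in basal-type breast cells like yours.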